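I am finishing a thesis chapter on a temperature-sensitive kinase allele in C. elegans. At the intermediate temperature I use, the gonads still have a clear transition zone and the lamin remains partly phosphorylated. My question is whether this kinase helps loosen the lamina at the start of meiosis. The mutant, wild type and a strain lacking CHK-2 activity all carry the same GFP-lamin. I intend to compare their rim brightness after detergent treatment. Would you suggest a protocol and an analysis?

Comparing rims after detergent is the standard test, but it could make your allele look normal. The phosphorylation that remains may allow extraction without driving the usual movement of lamin into the nuclear interior.

Split each strain into two batches, and build your main figure around the unextracted one. Capture equatorial confocal sections of mitotic and crescent-shaped transition-zone nuclei, with interiors visibly above background. For every nucleus, divide background-subtracted mean rim intensity by background-subtracted mean interior intensity. Each gonad then yields one replicate, its transition-zone average divided by its mitotic average. Wild type should come out below 1. There is no established cutoff, so size the experiment from a pilot and compare genotypes directly.

Give the second batch five minutes in 0.5% Triton X-100 in PBS and ten in 2% formaldehyde. Wash, image within a day, and report meiotic rim brightness as a percentage of mitotic brightness. Wild type should lose signal, and the CHK-2 control should keep it.

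A weakened drop in the unextracted ratio implicates your kinase even if extraction is normal. If lamin also resists detergent, loosening is strongly impaired.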